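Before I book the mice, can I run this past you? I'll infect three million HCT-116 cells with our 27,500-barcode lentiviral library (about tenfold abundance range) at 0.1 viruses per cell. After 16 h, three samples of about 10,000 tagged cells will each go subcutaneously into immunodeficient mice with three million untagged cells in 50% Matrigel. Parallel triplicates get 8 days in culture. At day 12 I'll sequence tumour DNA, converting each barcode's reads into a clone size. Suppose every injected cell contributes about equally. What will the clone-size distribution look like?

My first thought is one fairly narrow peak, with each barcode accounting for about one ten-thousandth of the tagged cells. What could undo that is several founders sharing a barcode, since they would be counted as one large clone, and your library is uneven.

Let's see how often that happens. You infect roughly 300,000 cells, but each sample draws only 10,000 from 27,500 barcodes, or about 0.36 cells per barcode. Allowing for the tenfold abundance range, I'd estimate around 8,000 distinct barcodes, with roughly 80% in one founder, 15–20% in two and a few percent in more. So an abundant barcode is more likely to be picked, but rarely starts with many cells. Only about 5% of tagged cells carry multiple viruses, and few sister cells will land in the same small sample.

The first reading holds, then. Expect a dominant peak, broadened by growth and sequencing noise, with a modest shoulder at twice that size and no long tail of giant clones, much like your cultures after normalisation.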